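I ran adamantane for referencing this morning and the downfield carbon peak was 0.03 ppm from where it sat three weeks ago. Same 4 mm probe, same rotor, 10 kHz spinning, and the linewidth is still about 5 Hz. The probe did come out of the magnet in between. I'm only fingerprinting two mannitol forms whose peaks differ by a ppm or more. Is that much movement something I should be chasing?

No, 0.03 ppm isn't worth chasing. A change that small is ordinary after three weeks and a probe removal, since the magnet drifts slowly, solids probes normally run unlocked, and the probe never goes back in precisely the same position. Your 5 Hz linewidth shows that the shimming is still good, and the differences between your mannitol forms are over thirty times larger than the movement.

I'd just do the following:

1. Set this morning's downfield adamantane peak to your lab's usual value, commonly 38.48 ppm relative to neat TMS. Stick with the value you used last time, because conventions differ.
2. Copy the new reference into today's mannitol datasets, and leave the field and shims alone afterwards. Older spectra should keep the reference measured with them, which puts everything on the same scale.
3. Tune and match both channels with the mannitol in, and use the same spinning speed, contact time and processing as before so that the overlays are fair.
4. Compare the whole peak pattern with your known forms. A referencing error moves every line equally, whereas a different form changes the spacings or the number of resolved lines.

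Log today's value and keep running adamantane at the start of each session and after probe changes. I'd only investigate if it jumped by a few tenths of a ppm without explanation, moved noticeably within a session, or became broad or lopsided.

For mannitol, the recycle delay deserves more attention. The crystalline forms can have long and unequal proton T1 values, so a short delay may underrepresent one in a mixture. About 1.3 times T1 gives the best sensitivity for fingerprinting, and if both forms could be present, base it on the slower one.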